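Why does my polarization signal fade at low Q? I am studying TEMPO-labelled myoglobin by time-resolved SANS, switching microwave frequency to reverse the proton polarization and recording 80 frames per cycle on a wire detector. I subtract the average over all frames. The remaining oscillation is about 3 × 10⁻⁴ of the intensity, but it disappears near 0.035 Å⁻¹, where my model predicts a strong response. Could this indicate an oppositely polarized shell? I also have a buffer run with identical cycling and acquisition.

A multiwire detector can produce its own oscillation, locked to the frames and as large as yours. Where stray beam strikes it, that oscillation spreads along the wires and contaminates low Q. If it opposes the protein's response, you get a false zero, which your average subtraction cannot fix.

Use the buffer before adding a shell. Check that its geometry and beamstop match, and bring it to the protein's scale. Avoid frame-by-frame normalization to a beam spot, since the same oscillation masquerades there as transmission. At every Q, subtract each dataset's own frame average, multiply the remainder by cos(2πk/80), sum over frames k, and divide by 40 to obtain C. Repeat with the sine for S. Now refit C(protein) − C(buffer) together with S(protein) − S(buffer).

To identify the source, plot atan2(S,C) for individual bright pixels. Regular phase steps from row to row point to the detector.

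The correction relies on the detector repeating itself between runs. Check it by fitting the protein alone with an added smooth background varying in Q and time, and count any disagreement as systematic uncertainty.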